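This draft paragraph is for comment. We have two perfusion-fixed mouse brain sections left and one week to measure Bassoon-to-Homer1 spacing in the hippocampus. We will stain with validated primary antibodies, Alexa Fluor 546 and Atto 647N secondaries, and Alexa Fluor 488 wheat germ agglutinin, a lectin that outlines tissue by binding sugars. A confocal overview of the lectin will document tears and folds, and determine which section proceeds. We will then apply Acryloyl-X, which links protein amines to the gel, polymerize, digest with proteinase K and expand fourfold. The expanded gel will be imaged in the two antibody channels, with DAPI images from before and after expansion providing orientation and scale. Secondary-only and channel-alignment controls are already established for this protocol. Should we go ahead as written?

With only two sections, let's see whether anything done for the overview could carry through into the spacing measurement. The lectin is the obvious extra ingredient. It is a protein, so Acryloyl-X can anchor it along with the antibodies, and some of its fluorescence may survive digestion. It also binds sugars around synapses, so stray signal could sit awkwardly close to your targets. But Alexa Fluor 488 is barely excited by the usual lines for your two antibody dyes, so retained lectin should not move their peaks appreciably.

Could it interfere physically? Bassoon and Homer1 are intracellular scaffolds, whereas much of the lectin binding is on extracellular sugars, so I see little reason for it to mask their epitopes. Its added amines are minor beside those of the tissue, and the anchoring reagent is normally in excess. Nor would I expect noncovalent sugar binding to hold a proteolyzed synapse together against swelling.

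The chosen section also gets illuminated before gelation. An overview using blue excitation is a modest exposure, though, and both antibody dyes absorb weakly there. Any slight bleaching would reduce brightness without shifting one protein relative to the other. Choosing the section by tears and folds does not select on spacing either.

Polymerization and digestion are harsher, and they can destroy cyanine dyes such as Alexa Fluor 647. Your pair, Alexa Fluor 546 and Atto 647N, is known to survive this chemistry reasonably well. Losing the lectin signal would cost nothing, because its job is finished by then and DAPI supplies the registration.

That leaves scale and resolution. From known synaptic dimensions, I would expect a separation of roughly 100 to 200 nanometers, becoming 400 to 800 after expansion, which is measurable by confocal in side-on synapses. Matched DAPI images give you the actual tissue expansion, and your established controls cover nonspecific secondary binding and chromatic offset.

None of these possibilities gives me a reason to spend scarce tissue or time on another step. I am fairly confident the protocol will deliver the measurement, so go ahead as written.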